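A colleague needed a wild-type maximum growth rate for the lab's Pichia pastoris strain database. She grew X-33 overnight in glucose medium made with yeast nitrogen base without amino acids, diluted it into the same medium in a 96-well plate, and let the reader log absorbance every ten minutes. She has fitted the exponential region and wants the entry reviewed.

The plate needs repeating, because her slope may reflect how fast the cells make histidine. Although sold as wild type, X-33 has a defective His4 enzyme (C557G) and grows slowly without that amino acid. She should add L-histidine to both the overnight culture and the wells, starting at 40 mg/L for 5 g/L glucose, and confirm that twice as much gives no faster growth. For the wild-type entry itself, she should measure Y-11430 (CBS7435), since X-33 also inherited over 70 other mutations from GS115 that no histidine dose repairs.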